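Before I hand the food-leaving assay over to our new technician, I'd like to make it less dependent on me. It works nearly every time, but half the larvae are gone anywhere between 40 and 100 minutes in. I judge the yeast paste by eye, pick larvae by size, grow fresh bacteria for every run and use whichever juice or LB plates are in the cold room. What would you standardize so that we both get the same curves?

I'd fix the plates first, because juice and LB differ in pH and nutrients, which can affect both bacteria and larvae. Choose whichever gave your best runs, pour a fixed volume, use them within two weeks, and bring them to assay temperature for an hour. Tell the technician not to substitute plain agar or agarose. With Ecc15, at least, that can abolish leaving, apparently because the bacteria need nutrients from the plate to become repellent.

Next, stage larvae by age. Use a four-hour egg collection, rear at fixed density at 25°C, and test at one age, such as 60 hours after laying for mid second instars. Similar-sized larvae can be on either side of a molt.

Keep growing fresh bacteria, but start from a weekly streak of frozen stock, fix the growth time and temperature, and resuspend to a set OD. Weigh the yeast and liquid for a paste you like and make that the recipe. Dispense equal patches from a cut syringe and fix how long they sit on the plate before larvae go on, say 30 minutes at room temperature, since the bacteria keep working meanwhile.

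Write down the number of larvae, temperature, lighting and what counts as off the food. Photograph every ten minutes, and always include clean yeast.

Finally, run side by side on three days with three plates each, comparing the time for half to leave. If you differ consistently, swap pastes and larvae to find the step responsible. Have the technician write the final protocol, because they'll notice what you do without thinking.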